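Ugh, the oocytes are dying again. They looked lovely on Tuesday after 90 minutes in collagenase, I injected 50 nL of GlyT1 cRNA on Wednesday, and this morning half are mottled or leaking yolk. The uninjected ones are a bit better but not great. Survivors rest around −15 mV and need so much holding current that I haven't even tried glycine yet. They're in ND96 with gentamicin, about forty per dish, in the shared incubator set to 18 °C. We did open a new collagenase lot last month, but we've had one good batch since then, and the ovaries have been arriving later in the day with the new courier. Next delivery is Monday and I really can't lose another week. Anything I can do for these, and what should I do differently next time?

Sorry, at −15 mV this batch is unlikely to give usable data. Move any firm, evenly pigmented ones into fresh ND96, ideally one per well, and recheck tomorrow. Try glycine only on those that recover to about −30 mV with a modest holding current. Ask a neighbouring lab for spare oocytes today, which could save your week.

Since the uninjected ones are suffering too, my first suspect is overdigestion, with injection finishing them off. One good batch doesn't clear the new lot, because ovaries vary in what they tolerate. Warming or delay in transit comes next, then the incubator, so put a temperature logger on your shelf over the weekend. Crowding makes any of these worse once yolk starts leaking.

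On Monday, check the arrival temperature and process the ovary straight away. Set aside some hand-dissected oocytes without enzyme. Digest the rest as small clumps in calcium-free OR2 with gentle rocking, removing portions at 45, 60 and 90 minutes, and include the old lot if any remains. Wash five or six times, favour the shortest digestion that works, and remove stubborn follicles with forceps.

Rest them overnight, then inject only the best with a fine needle, keeping water-injected and uninjected controls. Your 50 nL is fine. Keep 10 to 15 per dish in fresh ND96 with 2.5 mM pyruvate and 50 µg/mL gentamicin, change it and cull daily, and split them between two incubators at 16 to 18 °C.

If survival falls with digestion time, it's the collagenase, and if only one incubator's dishes die, you've found that too. If even undigested oocytes die in both, ask for replacement tissue and morning delivery. I'd also order ready-defolliculated oocytes for next week, so your experiment doesn't depend on solving this first.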